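Dear student,

What else could give the signal that you are selecting for?

In inflamed mouse skin, the macrophage markers F4/80 and CD68 can also appear on cells bearing the neutrophil marker Ly6G, which probably have another origin. Unless Ly6G is stained too, macrophages are overcounted and credited with those cells' work.

In mouse heart, the last exons of the triadin gene seem unique to its long transcript, yet a separate RNA carries them too, inflating PCR measurements. Both assays rely on a badge with an overlooked second wearer.

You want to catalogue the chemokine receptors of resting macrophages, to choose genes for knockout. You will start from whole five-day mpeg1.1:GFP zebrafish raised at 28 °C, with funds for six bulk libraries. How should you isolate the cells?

GFP alone would be another such badge, admitting every cell in the body that wears it. As with the shared exons, nothing in a bulk read reveals its source, so you could spend months knocking out another cell's receptor.

Even in larvae this young, metaphocytes, dendritic-like cells, NK-like cells and neutrophils express *mpeg1.1*, and gating away autofluorescence leaves them in. Require a second macrophage reporter, such as red *mfap4*, and exclude neutrophils with a third colour if you can. This needs a pilot, in which *cldnh*, *spock3*, *eomesa* and *lyz* should be depleted relative to all green cells. Failing that, build your catalogue by single-cell sequencing.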